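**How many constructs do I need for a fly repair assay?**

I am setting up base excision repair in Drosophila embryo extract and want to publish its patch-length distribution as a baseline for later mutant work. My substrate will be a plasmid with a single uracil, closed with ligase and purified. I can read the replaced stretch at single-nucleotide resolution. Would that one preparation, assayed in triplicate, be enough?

Make two topological forms of it before you spend anything on replicates. Ligase leaves your plasmid relaxed, and repeating the assay on relaxed DNA will not show whether that state is hiding long patches.

In frog egg extract it does hide them. Negative supercoiling can turn a distribution confined to one or two nucleotides into one where about two-thirds of patches are longer. Supercoiling might change which proteins assemble before the strand is cut, or it might alter the local DNA structure that the first enzyme meets. In HEK293 whole-cell extract the shift can be small, with two-nucleotide patches still the commonest, so you will have to measure its size in flies.

Here is what I would do.

1. Take two equal portions of the same ligated stock. For 150 µg of DNA at around 1.5 µg/µl, add 0.5 µl of Supercoil-It HS gyrase in 1× buffer. Leave the enzyme out of the second tube.
2. Keep both at 37°C for three hours, extract with phenol-chloroform, and precipitate.
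3. Confirm the supercoiled and relaxed states on a gel run without intercalator, or on a chloroquine gel.
4. Assay both in triplicate. Reasonable opening conditions are 150 nM plasmid, 1.5 µg/µl extract protein and about an hour. Hold both concentrations constant, since a twofold change in extract is enough to move the distribution.
5. Verify that repair is finished, then tabulate lengths from the lesion downstream.

For a baseline that covers more than one site, add several sequence contexts, as some give a share of long patches even when relaxed. Describe the results as extract measurements, since supercoiling alone does not make a plasmid equivalent to an embryo's chromosomes.

If the two distributions overlap within your triplicate scatter, keep the relaxed form for that extract, lesion and sequence. Otherwise, publish both as your baseline, each labelled with its topology.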